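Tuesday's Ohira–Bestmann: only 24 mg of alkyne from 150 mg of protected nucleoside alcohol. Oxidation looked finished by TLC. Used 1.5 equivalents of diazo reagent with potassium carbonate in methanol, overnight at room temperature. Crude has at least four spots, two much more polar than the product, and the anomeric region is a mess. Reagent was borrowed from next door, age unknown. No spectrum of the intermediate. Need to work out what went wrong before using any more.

My best bet is that carbonate in methanol damaged the aldehyde overnight. Oxidise 20 mg and take a crude NMR first, since TLC can mislead. In likely order:

1. Elimination or epimerisation would explain the anomeric mess. Look for free nucleobase or new alkene signals. Premix reagent (2 equivalents) and carbonate at 0 °C, add the aldehyde last, and quench once consumed.
2. Deprotection would explain the polar spots, especially with acyl groups. Check by LCMS, since they may be recoverable alkyne.
3. Old reagent would prolong exposure to base. Check its phosphorus NMR or try 4-nitrobenzaldehyde, and replace it if poor.
4. The oxidation may have failed, although hydrate also weakens the aldehyde signal. Use fresh oxidant and proceed immediately.

If clean aldehyde and good reagent still fail, switch to Corey-Fuchs, protecting groups permitting. For that route with 2′-O-methyl or 2′-fluoro uridine, benzoylate N3 before freeing and oxidising the 5′-hydroxyl. Otherwise you can get mostly polar material, possibly from uracil reacting with the aldehyde.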